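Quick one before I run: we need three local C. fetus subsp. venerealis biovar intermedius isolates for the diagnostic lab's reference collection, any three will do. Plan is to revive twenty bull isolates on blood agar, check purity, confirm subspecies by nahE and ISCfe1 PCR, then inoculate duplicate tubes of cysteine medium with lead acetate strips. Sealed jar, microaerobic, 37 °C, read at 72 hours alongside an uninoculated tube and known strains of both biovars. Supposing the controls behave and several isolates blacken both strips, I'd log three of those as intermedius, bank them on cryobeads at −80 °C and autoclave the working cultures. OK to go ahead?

Since any three isolates will do, I care much more about a false positive than a missed one. A slow grower might release too little hydrogen sulfide to darken a strip by 72 hours, but that only removes a candidate. With several positives among twenty, the loss does not matter.

Lead acetate strips are sensitive, and hydrogen sulfide is volatile, so I wonder whether strong producers could blacken their neighbors' strips in a sealed jar. As a rough estimate, a few milliliters of medium with 0.02 percent cysteine holds several micromoles of sulfur, and far less than that can mark paper, so there is enough in principle. However, the gas meets its own tube's strip first, and whatever escapes is diluted from milliliters of headspace into liters before entering another tube. More decisively, the uninoculated tube and the known biovar venerealis strain share that atmosphere. If they stay pale while both of an isolate's strips blacken, stray gas is a poor explanation. Those controls also argue against cysteine breaking down unaided, or the test being so sensitive that both biovars score positive.

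Subspecies fetus also produces hydrogen sulfide, as does Campylobacter sputorum, which can live in the bull's prepuce. A black strip alone would therefore be insufficient. Here, though, the purity check addresses mixed cultures, nahE establishes the species, and ISCfe1 supports the subspecies, leaving the strip only to separate the biovars. Molecular and biochemical subspecies assignments do not always agree, but nothing described suggests a conflict in these isolates. Autoclaving the working cultures costs little, since the banked beads remain available and storage at −80 °C suits this organism.

I would go ahead as planned. With the controls behaving and both strips blackened, I am fairly confident that the risk of banking a wrongly labeled isolate is low.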